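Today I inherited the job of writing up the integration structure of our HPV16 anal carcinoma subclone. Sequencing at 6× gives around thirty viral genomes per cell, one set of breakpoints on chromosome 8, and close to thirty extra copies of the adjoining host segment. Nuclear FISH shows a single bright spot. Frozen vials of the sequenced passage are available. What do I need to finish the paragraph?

I want to write "thirty alternating repeats," but all these observations could hold with a virus-only array present. Its two host junctions could escape 6× sequencing, and depth estimates are rough. I'll thaw that passage, check for episomes, and blot a digest that cuts HPV once. Thirty times the fraction of viral signal in junction bands approximates the alternating copies. I'll check that against combed fibers probed for virus and flank, keeping the virus-only fibers in my tally. Until then, thirty describes the whole cell.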